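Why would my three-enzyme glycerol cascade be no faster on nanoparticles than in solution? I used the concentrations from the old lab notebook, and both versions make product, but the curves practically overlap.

Most likely the notebook concentrations are too high to show a benefit. Clustering helps when intermediates are scarce, and concentrated free enzymes already pass them along efficiently. Dilute both versions 3-, 10- and 30-fold after assembly, keeping substrate and cofactors constant, and compare initial rates and lag times without shaking. If this is the cause, the free mix will slow more sharply and the curves will separate.

If they still overlap, I'd check these in order:

- The enzymes may not be bound, leaving you with two free mixes. Test each for an agarose gel shift. For His-tag assembly, remove imidazole and EDTA, provide enough particle surface for all the protein, and allow a few hours at 4 °C.

- One step may set the pace regardless of proximity, especially the first. Triple each enzyme in turn, then rebalance toward whichever raises the rate.

- The readout may be limiting. If you use a coupled assay, double the reporter enzyme, which should leave the rate unchanged.

- The enzymes may be poorly arranged. For His-tagged multimers on ZnS-coated particles, addition order probably decides which become neighbors. Try adding them to the particles in pathway order, 10 minutes apart. Results vary between cascades, so compare with a premixed batch.

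Collect plenty of points in the first few minutes, since both versions should reach the same endpoint and an early advantage is easy to miss.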